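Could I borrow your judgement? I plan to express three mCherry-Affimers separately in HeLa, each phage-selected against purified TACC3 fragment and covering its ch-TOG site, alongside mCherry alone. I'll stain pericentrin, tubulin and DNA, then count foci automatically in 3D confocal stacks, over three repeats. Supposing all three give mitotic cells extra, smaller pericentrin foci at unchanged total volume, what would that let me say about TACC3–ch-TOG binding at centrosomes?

The first thing I'd weigh is whether the Affimers could be acting on something else, since selection against a purified fragment doesn't guarantee specificity in cytoplasm. With one binder, that would be a serious alternative. Here, three binders with different loops would all need to hit unrelated targets that produce the same phenotype, or share one unintended partner. A related TACC protein or an effect of the scaffold is conceivable, but much less likely than action at the site they were all chosen to cover. An irrelevant Affimer would be a useful extra control, though I wouldn't expect it to change the reading.

I'd also consider whether the extra foci reflect centrosome amplification or a counting artefact. Amplification would tend to add pericentrin volume, whereas you have smaller foci with the total conserved. Thresholding can split an irregular object, but it would have to do so selectively in all three Affimer groups, and a look at the stacks would reveal that. Redistribution of existing pericentriolar material fits best.

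The remaining question is how direct the effect is. TACC3 and ch-TOG also act on spindle microtubules, and altered spindle forces or a prolonged mitosis can pull pericentriolar material apart. That is plausible enough to limit a claim about where the complex acts, but it would still be a consequence of disrupting the interaction.

You could reasonably say that three binders covering the ch-TOG site on TACC3 fragment the pericentriolar material without a detectable net loss, supporting a role for TACC3–ch-TOG binding in keeping mitotic centrosomes intact. I'd stop short of saying that the relevant binding occurs at the centrosome itself, because the Affimers act throughout the cell. Staining for ch-TOG would show where it is displaced, while a centriole marker and live imaging would establish what the fragments contain and when they form.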